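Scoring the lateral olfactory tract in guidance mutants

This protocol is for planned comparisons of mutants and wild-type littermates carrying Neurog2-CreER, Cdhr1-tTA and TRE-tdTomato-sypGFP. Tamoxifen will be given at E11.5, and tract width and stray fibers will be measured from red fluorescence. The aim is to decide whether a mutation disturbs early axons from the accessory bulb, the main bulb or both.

1. Repeat the E11.5 induction in both genotypes with ROSA26-TRE-mGFP, keeping drivers and dose unchanged, and stain for GFP. This induction captures accessory neurons and main bulb mitral cells, but the red reporter barely shows mitral axons. Used alone, it could make a shared defect look accessory-specific or miss a mitral defect entirely.

2. Induce wild-type controls for each reporter at E12.5. Mitral cells are abundantly tagged then, so these brains test whether your preparation displays their axons. Extra E11.5 litters cannot substitute, since the same axons go unseen each time.

3. Compare mutants with littermates within each reporter. Otherwise, a difference in visibility could be mistaken for a change in tract width.

4. Read both sets of images together. The red line shows accessory cell bodies well, whereas mGFP gives lower counts of them but reveals the main projection.

5. Assign the phenotype last. Score main bulb axons as normal, misrouted or missing only with a reporter that displayed them in step 2. If you have only red images, enter the main pathway as "not assessed" and set up the mGFP cross.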